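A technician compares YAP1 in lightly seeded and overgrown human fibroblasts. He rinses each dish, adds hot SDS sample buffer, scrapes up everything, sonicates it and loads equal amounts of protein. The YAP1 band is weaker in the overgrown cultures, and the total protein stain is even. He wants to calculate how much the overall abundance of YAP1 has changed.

A band represents starting protein minus whatever preparation discards. Fractionation usually tracks YAP1 localization, but washes can remove it from nuclei. The extent differs among labs, so check any fractions against imaging. Soluble YAP1 from visibly positive nuclei, or a chromatin assay with harsh washes, would call for DSP crosslinking before lysis.

Here, everything in the dish entered the sample, so the discarded term is zero and crosslinking adds nothing. He should divide each unsaturated YAP1 band by its lane's total protein signal, then take the ratio of overgrown to lightly seeded cultures across replicates.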